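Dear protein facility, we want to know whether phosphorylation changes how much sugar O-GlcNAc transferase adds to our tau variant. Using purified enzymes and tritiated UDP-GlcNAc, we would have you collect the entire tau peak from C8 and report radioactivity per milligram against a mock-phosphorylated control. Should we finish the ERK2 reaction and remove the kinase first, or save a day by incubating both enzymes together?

Loss of label to O-GlcNAcase is no concern, since your enzymes are purified.

What caught our eye was a highly mixed population entering a separation, where broad variation can conceal a small retention difference. Phosphorylated tau shows no detectable O-GlcNAc enrichment on C8, probably for that reason. We therefore tell users who need high occupancy to glycosylate, enrich and recycle before adding kinase.

That overlap matters only when someone selects part of the peak. You will count all of it, and the total radioactivity is the same wherever the glycosylated molecules elute within it.

Take your first option, so that the transferase meets a substrate whose phosphorylation is already finished. Run ERK2 and mock reactions, heat at 75°C for 15 minutes, centrifuge and desalt. Then glycosylate equal concentrations for equal times and send us both samples.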